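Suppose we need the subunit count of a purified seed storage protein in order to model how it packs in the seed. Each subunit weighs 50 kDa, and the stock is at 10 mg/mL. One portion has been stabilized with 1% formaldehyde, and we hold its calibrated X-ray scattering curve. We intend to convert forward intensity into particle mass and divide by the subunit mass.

Begin with the source of the signal. Each particle scatters forward in proportion to its mass squared, so I(0) ∝ ΣnM², where n is number concentration. At fixed mass concentration, I(0) therefore reports the weight-average mass.

If a fraction f of the protein joins clusters of k particles, apparent mass rises by a factor of 1 + f(k − 1). Putting just 5% into clusters of 21 doubles the inferred subunit count. Because 1% formaldehyde can cluster isolated proteins within 10 minutes, our curve cannot yet support a count.

We therefore need linkage with f near zero. BS³ at 1-10 mM typically leaves the curve undisturbed for up to an hour, and 0.1% formaldehyde largely does so for about 20 minutes. Apply fresh 1 mM BS³ for 30 minutes in amine-free buffer, pH 7.4, and quench with 20-50 mM Tris, pH 8.

Few proteins underpin those limits, but the physics supplies a test. Large objects scatter mainly at small angles, so subtract matched backgrounds and compare with untreated protein. Calculate the count only if intensity below 0.5 nm⁻¹ has not risen.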